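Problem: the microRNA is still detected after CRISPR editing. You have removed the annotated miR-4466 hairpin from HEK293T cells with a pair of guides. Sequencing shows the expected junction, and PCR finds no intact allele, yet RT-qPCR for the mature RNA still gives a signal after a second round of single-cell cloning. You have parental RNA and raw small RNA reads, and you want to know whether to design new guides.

**Possible causes.** The signal may be assay background, or another locus may make the RNA. Although annotated on chromosome 6, miR-4466 also matches the 5′ external transcribed spacer of ribosomal DNA (rDNA), most of which is absent from older assemblies. New guides against an already deleted hairpin would fix neither cause.

**What to do.**

1. Establish whether the signal is real. Run clones and parental cells beside a synthetic RNA pool lacking miR-4466, with matched inputs and a stable reference RNA for the cell samples.
2. Search a telomere-to-telomere assembly using only the mature sequence. The full hairpin carries chromosome 6 flanks and can miss other candidates.
3. Remap raw reads, allowing multimappers and switching off rDNA removal. Count against the annotated locus, housekeeping controls and one whole rDNA unit of about 45 kilobases, intergenic spacer included. That unit pools signal from hundreds of copies.
4. Look for strand-specific nascent reads that continue beyond the shared sequence. Ribosomal precursor transcription overwhelms PRO-seq in this spacer, so use NET-seq prepared with α-amanitin and rRNA depletion. Seek a reproducible peak about 50 nucleotides wide with a predicted hairpin, and confirm its edges in another cell type.
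5. Divide the background-corrected mature level in each clone by the parental level. This estimates the fraction supplied from elsewhere. Do not predict it from copy number, which varies and includes silent repeats.

**Reading the outcome.** A signal at blank level, with parental cells well above it, supports a successful knockout. A signal clearly above the blank means you should not yet call the clone negative, although it does not prove that rDNA is responsible. Dicer or Microprocessor depletion will not settle the matter, since rDNA-matching RNAs often persist without them.

**Caution.** Whether miR-4466 generally survives this deletion is unresolved, and findings for similar RNAs are mixed. Verify the outcome in independent clones of each line you use.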